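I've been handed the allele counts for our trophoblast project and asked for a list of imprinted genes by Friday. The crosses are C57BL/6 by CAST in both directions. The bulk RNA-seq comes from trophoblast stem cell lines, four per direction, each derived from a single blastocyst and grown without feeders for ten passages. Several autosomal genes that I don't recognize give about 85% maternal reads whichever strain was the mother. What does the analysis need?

I should run the ordinary reciprocal comparison and take the maternal calls as seriously as the paternal ones. For each gene, I'll subtract the CAST share of reads when CAST was the father from its share when CAST was the mother. I'll keep significant differences of at least 0.4 in either direction that recur across independent lines.

New maternal genes would worry me in dissected placenta. There, the mother's cells bordering invasive trophoblast come away with the sample, and their specialized transcripts are so diluted in bulk decidua that a correction based on it misses them. But these lines came from embryos that never implanted, and they have been expanded for ten passages. They contain no uterine cells, so both alleles in the reads belong to the trophoblast. I have no use for a decidual reference or for staining to see whose cells make the RNA.

I'll list X-linked genes separately, since mouse trophoblast normally favors the maternal X. The autosomal genes that pass go into Friday's report as imprinted in these lines.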